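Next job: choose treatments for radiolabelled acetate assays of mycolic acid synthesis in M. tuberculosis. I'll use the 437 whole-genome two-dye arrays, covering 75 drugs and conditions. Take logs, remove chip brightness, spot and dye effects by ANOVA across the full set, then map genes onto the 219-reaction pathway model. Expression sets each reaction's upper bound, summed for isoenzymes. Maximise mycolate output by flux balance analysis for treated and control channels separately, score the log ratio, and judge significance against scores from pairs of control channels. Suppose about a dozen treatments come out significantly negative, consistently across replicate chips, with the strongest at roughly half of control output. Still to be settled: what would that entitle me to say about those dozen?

I first wonder whether the ANOVA could manufacture these hits. Halving output requires roughly a one-unit log2 fall in the limiting bounds. Chip brightness is estimated from about 4,000 genes, so the small mycolate pathway barely influences it, and effects shared by both channels largely cancel in the ratio. Residual dye bias might be roughly 0.1–0.2 log2 units, and the control pairs gauge the ordinary noise. Normalisation could reshuffle marginal hits or change which reaction is limiting, but it is unlikely to invent a reproducible twofold fall.

Then I compare timescales. Transcripts turn over in minutes, while many enzymes last for hours or longer, and M. tuberculosis doubles in roughly a day. Over six hours, even stopping an enzyme's synthesis would dilute it by only about 15–20%. Enzymes may also have spare capacity, while a drug can block one immediately without lowering its transcript. I therefore cannot read half the model output as half the acetate incorporation.

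Finally, general growth arrest can lower these transcripts along with much other biosynthesis. That could well account for several hits. They might still make less mycolate, without acting on the pathway specifically.

I could say that these dozen treatments reproducibly shift expression in a way that lowers the model's predicted mycolate capacity, making them reasonable candidates for labelling. That is enough for choosing treatments, although it does not establish direct inhibition or clear the unflagged ones. I would assay them at the array doses and exposure times, with isoniazid as a positive control, comparing label in mycolates with label in other fatty acids.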